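A brain imager would naturally assume that activity rising with an option's value encodes that value. But confidence rises with value too, and also tracks the activity. Unless confidence ratings enter the regression, the value coefficient can collect credit for both.

In perfusion scans, the neglected contributor is labelled water in cerebrospinal fluid. A model containing only grey and white matter hands most of this signal to grey matter, overstating its blood flow. Both estimates grow because a real contribution has nowhere else to go.

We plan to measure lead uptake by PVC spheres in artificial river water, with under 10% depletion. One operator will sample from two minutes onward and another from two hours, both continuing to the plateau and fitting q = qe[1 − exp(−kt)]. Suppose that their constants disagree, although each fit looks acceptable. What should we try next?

Look for the counterpart of confidence or fluid signal. Here it is the extra influx while diffusion layers become established in the polymer. Like the value coefficient, k takes the credit. The operator with more early points will probably get the higher constant, but both may be too high, so averaging won't help.

A zero-forced exponential can overestimate k up to about tenfold, enough to reverse comparisons. No additional variable needs measuring here, because the early points record the missing contribution. First fit q = qe − (qe − q0)exp(−kt), with q0 free and (0,0) excluded. Then, for the early-sampled series, integrate dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] from zero, trying several relaxation times τ with initial rate r0 near q0/τ. Prefer this model if it reproducibly removes the early misfit.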